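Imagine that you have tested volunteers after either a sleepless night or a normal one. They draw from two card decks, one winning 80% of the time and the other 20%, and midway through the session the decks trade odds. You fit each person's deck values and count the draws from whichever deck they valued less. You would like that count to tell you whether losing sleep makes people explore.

Those draws come from at least two processes running at different speeds. Value follows winnings and turns around quickly. Habit follows repetition and can keep pulling for dozens of trials after value has turned. Throughout that stretch, every habitual draw gets counted as exploration. Strengthen habit, and your score climbs although nobody explores more.

Could you wait until the fitted values cross? No, because that is exactly when habit begins to be miscounted.

Instead, ask where the draws go. After the switch, calculate how often people take their original favourite when it is valued lower, then how often they take the other deck when that one is valued lower. Give both denominators, as the second will be small. Next, examine the plateau before the switch, when habit and value pointed the same way. Someone who is generally more random should stray there too. Someone who only returns excessively to the original deck afterwards, loss after loss, looks habitual or slow to relearn.

These checks are reasoned rather than validated. So simulate one group with extra habit and another with extra randomness on your schedule. If your analysis cannot separate them, say "lower-value choice rate" and offer both explanations.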